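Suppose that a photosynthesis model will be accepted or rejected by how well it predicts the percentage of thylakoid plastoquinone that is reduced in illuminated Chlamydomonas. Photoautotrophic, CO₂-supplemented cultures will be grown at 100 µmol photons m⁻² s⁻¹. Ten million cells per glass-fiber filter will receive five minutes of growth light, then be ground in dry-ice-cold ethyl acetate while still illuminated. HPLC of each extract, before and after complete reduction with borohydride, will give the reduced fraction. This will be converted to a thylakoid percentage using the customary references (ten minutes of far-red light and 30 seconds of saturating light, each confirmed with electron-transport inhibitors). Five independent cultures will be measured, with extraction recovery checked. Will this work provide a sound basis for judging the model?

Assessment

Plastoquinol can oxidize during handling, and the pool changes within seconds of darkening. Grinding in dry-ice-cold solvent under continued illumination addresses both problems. The reduced fraction of the extract should thus be reliable, but converting it is another matter. The extract includes plastoquinone stored outside the thylakoids, which the calculation treats as unchanging. A reference lasting 30 seconds cannot establish that for a treatment lasting five minutes, even with inhibitor confirmation. Any slow traffic between the pools would let weaker light eventually reduce more molecules than a short saturating exposure.

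That makes an overshoot conceivable, but knowing that it really occurs requires experimental evidence. In Chlamydomonas, a few minutes of moderate light can carry the result far beyond the supposed maximum. Storage exchange is the likely explanation, although unproven, and little is known about variation among strains. Even values below 100 percent could be affected.

As planned, this is probably not a sound test of the model. Present the fraction of total plastoquinone reduced, alongside both references, and do not accept or reject the model on the converted percentage. A short time series in growth light, with no values capped or discarded, will show whether these cultures go beyond the calibrated pool.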